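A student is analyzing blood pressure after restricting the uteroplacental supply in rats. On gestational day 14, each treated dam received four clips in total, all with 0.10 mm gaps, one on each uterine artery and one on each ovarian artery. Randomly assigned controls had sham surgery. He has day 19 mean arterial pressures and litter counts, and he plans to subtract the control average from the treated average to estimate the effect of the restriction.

The right calculation follows from what differs between the groups. Write each dam's pressure as a shared baseline B, plus a surgical effect S, plus individual variation. Clipped dams also carry the effect U of uteroplacental restriction.

A customary aortic clip would add another term, A, because it nearly stops distal aortic flow on placement and deprives the hindquarters too. Subtraction would then mix U with A. Here, all four clips sit on arteries supplying the reproductive tract. Aortic flow is preserved, so A is absent and there is no aortic gap to calibrate.

The expected group means are therefore B + S + U and B + S. Their difference estimates U, just as the student intended. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of dams.

He should go ahead and report the difference with a Welch confidence interval. Litter counts belong beside it, because fetal loss can be high with this operation and is part of its overall effect.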